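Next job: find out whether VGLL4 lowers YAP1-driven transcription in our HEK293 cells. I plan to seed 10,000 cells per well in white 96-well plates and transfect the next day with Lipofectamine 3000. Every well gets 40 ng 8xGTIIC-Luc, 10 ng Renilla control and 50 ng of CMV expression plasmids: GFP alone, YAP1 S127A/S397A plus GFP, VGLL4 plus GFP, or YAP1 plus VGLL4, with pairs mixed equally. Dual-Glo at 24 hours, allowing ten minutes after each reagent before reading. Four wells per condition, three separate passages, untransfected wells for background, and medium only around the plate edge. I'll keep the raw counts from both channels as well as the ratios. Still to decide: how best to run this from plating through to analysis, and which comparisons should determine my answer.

With roughly daily doubling, 10,000 cells become about 30,000–40,000 by reading, within a well's capacity. The 100 ng DNA load is standard, and YAP1 stays at 25 ng with or without VGLL4, so dilution cannot mimic repression.

One risk is that Renilla responds to the treatment, especially if driven by SV40, whose enhancer contains TEAD sites. A TK-driven control is preferable. Activated YAP1 should raise firefly severalfold or more, so Renilla shifts of roughly 20–30% would not overturn strong repression, and the raw counts will expose larger ones.

Another is that excess YAP1 could outcompete VGLL4 for TEAD. Equal plasmid masses give at least comparable gene doses, so this is unlikely to hide inhibition, and titration is needed only if the effect is weak.

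The plan can therefore run as written. Seed in 100 µl, and transfect from master mixes using roughly 0.2 µl each of Lipofectamine and P3000 per well. At 24 hours, reduce the medium to 75 µl, equilibrate to room temperature, and add 75 µl of each reagent in turn. Ten-minute waits are short against the roughly two-hour signal lifetime. Subtract background in each channel, calculate well ratios, average within each passage, and compare log ratios paired across the three passages.

The deciding comparison is YAP1 plus VGLL4 against YAP1 plus GFP, with a decrease expected in both the ratio and raw firefly. YAP1 plus GFP against GFP confirms activation, while VGLL4 plus GFP against GFP tests repression of endogenous activity.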